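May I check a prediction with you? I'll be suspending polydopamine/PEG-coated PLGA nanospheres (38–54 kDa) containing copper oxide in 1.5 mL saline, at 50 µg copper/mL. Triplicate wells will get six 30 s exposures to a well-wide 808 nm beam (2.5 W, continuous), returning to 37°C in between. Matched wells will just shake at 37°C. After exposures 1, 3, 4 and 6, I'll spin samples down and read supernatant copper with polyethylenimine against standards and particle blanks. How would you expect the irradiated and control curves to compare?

Let me start with the heat available. Each exposure delivers 75 J, and 1.5 mL of saline takes about 6.3 J per degree, so the rise cannot exceed roughly 12°C. Polydopamine absorbs well at 808 nm, but with incomplete absorption I would estimate peaks in the low to middle forties. Hydrated PLGA has its glass transition around or somewhat above body temperature, so even that rise should increase chain mobility, water entry and copper escape.

Could the laser instead be decomposing the carrier? Rapid thermal breakdown of PLGA needs temperatures above roughly 200°C, against a bulk ceiling near 49°C here. Nanospheres under a broad continuous beam shed heat too quickly to become much hotter than the water, and three minutes of mild warming should cause little extra hydrolysis. I can dismiss that explanation.

I also wonder what the supernatant reading includes. Polyethylenimine reports copper it can complex, and copper oxide dissolves poorly in neutral saline, so any liberated oxide that pellets will be missed. That may keep the readings well below the 50 µg/mL loaded. However, both groups undergo the same separation, and warming should help water and acidic polymer groups reach and dissolve the oxide. I would expect this to limit the size of the signal without reversing the order.

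My prediction is that the irradiated curve will lie above the control, rising across exposures 1, 3, 4 and 6, with the gap smallest at first and widening as the heating cycles accumulate. The shaken wells should show a small initial release of surface copper followed by slow leakage. I would read the difference as photothermally accelerated release, although its magnitude cannot be calculated from these details.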